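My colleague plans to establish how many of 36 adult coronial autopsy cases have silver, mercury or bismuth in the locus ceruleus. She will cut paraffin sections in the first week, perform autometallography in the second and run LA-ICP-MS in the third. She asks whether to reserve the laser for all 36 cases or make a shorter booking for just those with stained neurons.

A count from the shorter booking would be too low. Despite the stain's greater sensitivity, expect something like half or more of the unstained cases to map at least one of these metals, silver most frequently. Keep the staining results in the count too, because a case with grains can map none of the three. Mapped elements are only candidates for what those grains contain, so calling them silver would require a silver-removal control. Reserve the laser for all 36, and compare the same side on adjacent sections.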